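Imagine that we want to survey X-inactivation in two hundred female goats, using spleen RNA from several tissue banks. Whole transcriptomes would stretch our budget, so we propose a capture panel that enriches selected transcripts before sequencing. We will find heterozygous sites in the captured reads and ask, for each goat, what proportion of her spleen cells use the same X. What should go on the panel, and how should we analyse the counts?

The natural design captures only X-linked genes, and it leaves you unable to see whether an imbalance stops at the X. In public bulk RNA-seq from goats and several other mammals, a small fraction of samples are lopsided on autosomes too. The cause is unknown, but inactivation spares autosomes, so those X ratios cannot be translated into proportions of cells. That experience comes from ordinary bulk libraries, and it gives us reason to check captured ones.

So the decisive step comes before you order probes. Cover expressed genes on the two autosomes closest in size to the X as well, and measure them in every goat.

Then treat all three chromosomes alike. Call SNPs, correct mapping bias, demand ten reads for each allele, and retain the deepest SNP in each gene. Discard sites whose reference fraction, averaged over samples, falls outside 0.40 to 0.60. Take out the pseudoautosomal regions.

Because we don't know phase, we fold each reference fraction r into x = max(r, 1 − r). Wherever a chromosome has at least ten SNPs, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, holding μ between 0.5 and 1. To remove regions escaping inactivation, take the goats whose provisional X estimate is at least 0.70, find X-linked megabase bins averaging below about 0.65, drop those bins and refit. If skew is rare, use 0.60 for both numbers. Should X-linked SNPs be surprisingly scarce, try DNA genotypes, since extreme skew can make heterozygotes look homozygous.

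Now look at the autosomes. In ordinary bulk data, nearly all estimates fall between 0.50 and 0.60, making 0.60 a reasonable starting cutoff. Widespread failure would call for reviewing depth, variant calling and that cutoff before discarding anything. Otherwise, set aside each sample in which either autosome reaches it, and among the others call an X estimate of 0.60 or more probable skew.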